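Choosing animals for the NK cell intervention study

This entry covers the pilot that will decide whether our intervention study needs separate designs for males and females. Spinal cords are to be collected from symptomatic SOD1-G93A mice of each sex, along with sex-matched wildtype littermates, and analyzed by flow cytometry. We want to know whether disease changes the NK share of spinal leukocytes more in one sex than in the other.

The decision depends on what the CD45+CD3−NK1.1+ gate contains, and that gate has no step that rejects myeloid cells. In SOD1-G93A cord at roughly 140 days on C57BL/6J, microglia and other myeloid cells that stain for NK1.1 are more frequent than in wildtype. At least one panel shows this, but agreement between labs is incomplete, so never skip step 5.

1. Apply a viability dye and Fc block. These reduce dead-cell and Fc-mediated binding, although the myeloid staining occurs even with them.

2. Stain for CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80 and NKp46. The extra markers let you assign lineage independently of NK1.1. CD49b can replace NKp46.

3. Prepare NK1.1 fluorescence-minus-one and matched isotype tubes, plus a spleen sample. The first two reveal background, and the spleen shows that the NK stain works.

4. Inspect NK1.1 separately in microglia (CD45-intermediate CX3CR1+), other myeloid cells (CD45-high F4/80+) and lymphoid cells, because their backgrounds need not match.

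5. Backgate single, live CD45+CD3−NK1.1+ events onto CD45, CX3CR1 and F4/80 in all four groups. It is not settled that myeloid staining accounts for any apparent NK increase, so look directly. If every group has few myeloid events, they are not biasing the comparison.

6. If any group has many, first try excluding them and recounting, with the same gates for all animals. Remove them whether or not they exceed background, since they are not NK cells in either case. Never use CD11b as the sole criterion, because mature NK cells would go too.

7. Confirm the remaining events with the second NK marker. Accept a disease-related increase only if it is still present at this stage.

8. Test for a sex-by-genotype interaction in the confirmed frequencies, and use that estimate to choose between a shared design and separate ones.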